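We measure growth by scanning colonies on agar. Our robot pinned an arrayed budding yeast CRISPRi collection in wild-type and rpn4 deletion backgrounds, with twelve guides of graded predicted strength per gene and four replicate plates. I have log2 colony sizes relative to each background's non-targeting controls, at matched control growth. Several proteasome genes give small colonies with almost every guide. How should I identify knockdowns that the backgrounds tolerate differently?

Colony size has a floor, so very sensitive genes may differ only with their weakest guides. Area between curves dilutes that difference. Score the weak end too.

Scale strength s from 0 to 1 and fit f(s) = B/(1 + exp(−H(s − M))) per gene and background, with plateau B, steepness H and midpoint M. Allow negative M and nonzero f(0), and retain genes with uniformly tiny colonies.

Calculate deletion minus wild type, both averaged across strengths and at zero, substituting the weakest shared strength if necessary. Negative values mean the deletion fares worse. Bootstrap paired guides and replicate plates for 95% intervals. Report every gene for which either excludes zero, with its direction and score, correcting across both sets of tests.

Compare backgrounds graphically for a global shift, which may itself be real. Require several weak guides to agree on measurable colonies. If everything sits at the floor, leave the gene unresolved. The benefit for colony arrays is uncertain, so retest with weak, strong and control guides, expecting the weak guide to separate the backgrounds.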